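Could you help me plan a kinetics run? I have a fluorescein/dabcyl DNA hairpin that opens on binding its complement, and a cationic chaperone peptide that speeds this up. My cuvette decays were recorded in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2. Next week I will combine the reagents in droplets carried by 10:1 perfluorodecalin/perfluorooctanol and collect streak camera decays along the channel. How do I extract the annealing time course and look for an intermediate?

A quick fit against your existing references could report a droplet artefact as an intermediate. In this carrier, low salt can distort a hairpin's decay even when salt has no effect in a cuvette. The interface is implicated, although the mechanism is unresolved. Change the buffer first.

1. Raise NaCl to 150 mM, keeping your Tris and MgCl2, and start with 1 µM hairpin. Use this buffer in every aqueous inlet so that mixing cannot dilute the salt.

2. Record the hairpin and annealed product in both droplets and cuvette, with and without peptide. Predilute peptide and DNA before combining them to avoid aggregation.

3. Compare individual components. As rough tolerances, allow 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a shared fit with reduced chi-squared below 1.1.

4. If they disagree, increase salt in both formats until they converge, since 150 mM rests on one hairpin, dye pair and carrier. Failing that, try a better-passivating surfactant and revalidate. Confirm that your peptide still binds at the final salt concentration.

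5. Check that equilibrated samples give unchanged decays at several channel positions.

6. Run the reaction, calculating time as distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response. Fix both validated references, each with amplitudes summing to one. The product fraction α gives your time course, provided the starting conformers interconvert much faster than they react.

7. If systematic residuals appear transiently, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across all curves. Resolution near 10 ps can reveal a lifetime around 50 ps. Cross-check with longer stopped-flow traces, because a bright intermediate can pass for product.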